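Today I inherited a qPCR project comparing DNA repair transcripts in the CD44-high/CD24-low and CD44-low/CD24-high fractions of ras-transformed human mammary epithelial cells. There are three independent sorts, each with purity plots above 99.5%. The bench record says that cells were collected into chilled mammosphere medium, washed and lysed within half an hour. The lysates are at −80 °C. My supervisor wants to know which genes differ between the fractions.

Samples like these arise when a sorter divides a stained culture into two tubes, after which the cells are either harvested immediately or grown to provide more material. The purity plots describe the cells at sorting, so I need to know what happened between then and lysis.

Mammosphere medium would concern me if the fractions had been expanded in it on adherent plastic. Over a week or two, the stem-like culture can acquire epithelial CD24-high descendants, while the non-stem culture dies off. For that job I would use DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone, which can preserve both for a month or so. Results differ among labs, so I would first check viability, markers and morphology over 14 days in our own cells.

These samples, though, were lysed within half an hour. The medium was only a cold collection fluid, and the cells had no opportunity to attach and produce progeny. The sort labels still apply, and I can do the usual analysis.

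1. I will match each lysate to its purity plot and keep the fractions from each sort paired.
2. I will extract all six samples together, treat them with DNase and check RNA quantity and integrity.
3. I will reverse-transcribe equal amounts, including controls without reverse transcriptase.
4. I will run technical triplicates and no-template controls, confirming primer efficiencies and the stability of my reference genes across fractions.
5. For each sample, I will subtract the mean reference Ct from the target Ct to obtain ΔCt. Stem-like ΔCt minus non-stem ΔCt gives ΔΔCt, and the fold change is 2^(−ΔΔCt) if efficiencies are near 100%.
6. I will analyse paired ΔCt values with the three sorts as replicates, allowing for the number of genes tested.

I can then report the fold changes and their uncertainty as differences between freshly sorted fractions.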